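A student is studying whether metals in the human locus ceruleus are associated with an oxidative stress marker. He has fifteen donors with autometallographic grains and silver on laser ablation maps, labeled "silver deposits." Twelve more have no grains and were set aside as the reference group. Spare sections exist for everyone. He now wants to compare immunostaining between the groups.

Question 1: What must precede the comparison?

He must map all twelve reference donors. Staining misses metal outside reactive inorganic deposits, so perhaps half or more will show some, chiefly silver. That estimate is tentative, and his maps will test it.

Question 2: Who belongs in the reference group?

Only donors negative by both methods belong, labeled "metal undetected." Including map-only donors could blur a real association.

Question 3: Is "silver deposits" justified?

It needs support from grains disappearing when adjacent sections are pretreated with potassium cyanide, under cyanide safety procedures, and restained. Persistence suggests mercury or bismuth.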